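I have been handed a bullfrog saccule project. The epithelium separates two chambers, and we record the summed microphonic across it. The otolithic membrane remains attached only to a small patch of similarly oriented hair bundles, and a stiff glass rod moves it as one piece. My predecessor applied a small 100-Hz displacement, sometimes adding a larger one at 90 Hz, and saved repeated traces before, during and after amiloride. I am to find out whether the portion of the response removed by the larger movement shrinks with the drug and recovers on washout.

I should keep the two frequencies close together and do the ordinary subtraction.

My one hesitation is that this is a summed potential. In a mammalian cochlea, the traveling wave gives neighboring hair cells very different phases near its peak. A second tone of similar frequency saturates just those cells, whose currents mostly cancel at the round window, and so the difference is small even in a healthy ear. Wider spacing helps there by acting on a more basal group of cells that respond in step.

But my rod moves all the attached bundles together, and they face the same way. There is no traveling wave to spread their phases, so their currents add. Moving the larger stimulus up an octave would select no new group of cells.

First, I will confirm that the displacements were the same throughout, since a slipping rod could imitate a drug effect.

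Second, I will take a steady segment lasting a multiple of 100 ms, so that both frequencies complete whole cycles, and extract amplitude and phase at 100 Hz.

Third, I will calculate R = V(small movement alone) − V(both movements) as a complex difference for each repeat.

Fourth, I will estimate noise from half the difference between two repeats of R. I want their baseline mean at least 6 dB above that noise. If it falls short, I need more averages before interpreting any decline.

Fifth, I will plot the magnitude of R for baseline, drug and washout in each preparation, alongside the response to the small movement alone. I will keep both in microvolts, because their ratio could hide a block that reduces them equally.

If R falls beyond the repeat variability and then returns, I can read that in the usual way, as reversible block of transduction in the stimulated patch.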